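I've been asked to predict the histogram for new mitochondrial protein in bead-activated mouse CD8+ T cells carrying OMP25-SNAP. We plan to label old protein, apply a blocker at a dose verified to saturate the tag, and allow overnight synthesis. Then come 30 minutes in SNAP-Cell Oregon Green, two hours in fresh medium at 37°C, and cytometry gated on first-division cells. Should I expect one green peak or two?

The obvious worry is old protein picking up green dye, but the saturating block takes care of that.

What bothers me more is that we count what remains in a compartment and call it what was made. Wherever material can leave before the count, the group that loses it fastest looks least productive. Bacteria inside macrophages suffer a similar injustice: an isolate that often exits alive dies in the antibiotic outside, and gets scored as poor at surviving within.

Our way out is mitophagy, which carries labeled protein to lysosomes throughout those two warm hours. In these T cells, nearly everything labels at first, fading starts within 30 to 60 minutes, and cells with little old label fade fastest. So I expect two populations, and I'd be wrong to call the dim one low in synthesis.

To measure synthesis, I'll wash three times in cold buffer and read straight from ice, subtracting tag-negative background. I'll treat the warm incubation as a degradation chase, adding 20 nM bafilomycin A or vehicle right after labeling and sampling at 30, 60 and 120 minutes. The dim population should emerge only during the chase, and shrink with the drug.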